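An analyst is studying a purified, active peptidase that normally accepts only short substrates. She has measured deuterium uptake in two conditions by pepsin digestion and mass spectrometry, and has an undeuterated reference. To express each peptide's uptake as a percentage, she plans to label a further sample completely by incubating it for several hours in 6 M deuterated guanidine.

**What could go wrong?** The enzyme may cleave itself despite the denaturant and its substrate preference, eliminating control peptides that contain its target residues.

**What should she prepare instead?** She should deuterate two portions, one saturated with active-site inhibitor and confirmed inactive before denaturation, and one given only solvent. Evidence for the problem is sparse, so she should check whether inhibitor rescues missing peptides.

**Which portion supplies which values?** The inhibited one supplies fully deuterated masses for vulnerable peptides. The uninhibited one supplies any surviving catalytic peptide, which covalent inhibition can obscure.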